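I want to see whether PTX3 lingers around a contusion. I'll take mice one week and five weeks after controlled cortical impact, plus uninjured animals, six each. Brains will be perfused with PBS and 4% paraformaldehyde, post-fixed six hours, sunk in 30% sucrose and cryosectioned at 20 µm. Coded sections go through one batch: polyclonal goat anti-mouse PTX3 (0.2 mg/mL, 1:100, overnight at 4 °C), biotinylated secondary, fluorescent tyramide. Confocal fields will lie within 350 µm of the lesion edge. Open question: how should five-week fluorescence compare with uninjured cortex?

PTX3 is made after injury by glia, vascular cells and incoming leukocytes, then secreted. Some will drain away or be degraded, and perfusion will remove the circulating pool. However, it is a large multimer that binds hyaluronan-associated matrix and fibrin, so a developing scar can retain it. Paraformaldehyde should hold that bound fraction through sucrose and sectioning, and six hours' fixation is unlikely to hide all the epitopes recognised by a polyclonal antibody.

The first possible loss is the tissue itself. By five weeks the necrotic core has largely become a cavity, taking its PTX3 with it. That would erase your difference only if the surviving rim retained almost none, whereas your 350 µm band samples the persistent scar, where both continued production and retention are likeliest.

At detection, signal could also be gained. Old contusions contain autofluorescent macrophages and blood residues, and endogenous peroxidase can deposit tyramide. These could mimic a weak increase, but should be modest beside amplified staining after a routine peroxide quench. An injured section with nonimmune goat IgG will show their size. Leaked mouse IgG matters little with a cross-adsorbed anti-goat secondary.

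I would expect five-week fluorescence to remain clearly above the low level in uninjured cortex, concentrated near the lesion edge and probably partly extracellular. Provided it exceeds that injured-tissue control, it supports lingering PTX3. It won't distinguish retained protein from new synthesis, and tyramide amplification means the fluorescence ratio is not a concentration ratio.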